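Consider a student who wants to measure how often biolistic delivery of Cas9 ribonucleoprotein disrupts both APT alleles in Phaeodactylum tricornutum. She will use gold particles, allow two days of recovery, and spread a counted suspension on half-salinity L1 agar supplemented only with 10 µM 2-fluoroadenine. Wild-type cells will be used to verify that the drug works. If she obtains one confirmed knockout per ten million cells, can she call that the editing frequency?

The calculation treats a count of survivors as a count of events. Such a count is really the product of how often the event occurs and how often an affected cell grows into a colony. A test on unaltered cells can show that a medium excludes them, but says little about how well it recovers the altered ones.

Here the event is loss of APT, and recovery takes place on agar without adenine. That medium misses knockouts, so her figure will understate editing and make the delivery method look worse than it is.

The remedy is known from experience, and its mechanism remains unexplained. Including 5 µg/ml adenine with the 10 µM 2-fluoroadenine substantially increases recovery and preserves selection. This holds even though that dose is toxic to wild-type cells and the mutants have lost the salvage enzyme. Evidence on the size of the benefit is limited, so she should divide one transformation equally between the two media, with guide-free controls on each. For each medium, she should multiply colonies by the fraction confirmed as edited, divide by cells plated, and report the result as recovered knockout yield.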